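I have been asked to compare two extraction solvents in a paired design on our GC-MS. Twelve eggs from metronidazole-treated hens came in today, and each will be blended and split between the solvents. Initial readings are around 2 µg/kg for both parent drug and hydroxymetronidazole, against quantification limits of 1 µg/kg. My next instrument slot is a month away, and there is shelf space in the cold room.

Pairing won't help me if neither half is quantifiable. A month at 4 °C could leave about two fifths of the parent and a quarter of the metabolite, giving me 0.8 and 0.5 µg/kg. Both miss my limit, and internal standard added at extraction cannot recover what has gone.

I'll therefore blend, split and freeze everything at −20 °C today. Otherwise, both procedures would need greater sensitivity and validated calibration from below 0.5 to above 2 µg/kg. Since little evidence backs those fractions, I'll check spare aliquots against fresh standards in two weeks.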